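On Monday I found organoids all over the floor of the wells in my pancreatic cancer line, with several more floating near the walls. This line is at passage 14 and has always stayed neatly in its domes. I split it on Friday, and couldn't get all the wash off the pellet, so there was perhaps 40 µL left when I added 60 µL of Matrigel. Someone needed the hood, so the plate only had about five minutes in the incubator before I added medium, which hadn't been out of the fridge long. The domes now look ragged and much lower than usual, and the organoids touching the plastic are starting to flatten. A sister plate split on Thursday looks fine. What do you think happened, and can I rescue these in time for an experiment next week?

Your domes almost certainly never set properly. The leftover wash diluted the Matrigel to 60%, five minutes was too short, and cold medium softened it further. The healthy sister plate fits that, and rescue by next week is likely.

Re-embed today. Collect the floaters with the medium, then pipette off the gel and attached organoids in cold basal medium, using brief TrypLE only for stubborn ones. Spin at 300 g for five minutes at 4°C and remove the last liquid with a P20. Keep them intact, resuspend in at least 80% Matrigel, and plate on a prewarmed plate. Set for 20 to 30 minutes, then add warm medium with 10 µM Y-27632.

They should round up within two or three days. Expand the sister plate too, and use it if they lag.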